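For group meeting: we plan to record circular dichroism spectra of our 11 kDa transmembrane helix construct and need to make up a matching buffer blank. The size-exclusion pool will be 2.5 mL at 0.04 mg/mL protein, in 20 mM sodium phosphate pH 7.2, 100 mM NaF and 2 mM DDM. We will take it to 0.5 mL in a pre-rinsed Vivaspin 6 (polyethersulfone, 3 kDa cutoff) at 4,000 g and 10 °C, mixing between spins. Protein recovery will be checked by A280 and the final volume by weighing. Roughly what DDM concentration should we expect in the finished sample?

We are reducing the volume fivefold, so the answer lies between 2 mM, if DDM passes freely, and about 10 mM, if it all stays behind. A single molecule is only about 510 Da, but the critical micelle concentration is near 0.17 mM, so over nine tenths of our detergent is in micelles of roughly 50 to 70 kDa. Those will not cross a 3 kDa membrane.

We might wonder whether a long spin lets the micelles drain away, since they continually release monomers. However, the free monomer stays near the critical concentration however many micelles accumulate, so the loss depends on the volume filtered. We start with 5 micromoles, and 2 mL of filtrate removes about 0.34. That leaves 4.66 micromoles in 0.5 mL, or 9.3 mM. Our salt and the cool rotor shift the monomer concentration too little to matter for this nonionic detergent.

Could detergent pile up at the membrane and be left behind? A concentrated layer will form during each spin, but our mixing returns it to the bulk, and a final level of about half a percent is far too dilute to gel. Some DDM will adsorb to the polyethersulfone, though a few square centimetres should take only a small share of the 2.5 mg we load.

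The protein also brings its own detergent from the column. We have 0.1 mg, or about 9 nanomoles, and if each molecule carries something like a hundred DDM molecules beyond the buffer's 2 mM, that adds up to about 2 mM at the end. This is a modest and uncertain increment, and DDM contributes little signal across the helical bands at 208 and 222 nm, so it would not noticeably affect our subtraction.

We should expect roughly 10 mM DDM, and we can be fairly confident of that to within about 2 mM. We will make the blank with 10 mM DDM in the same phosphate and fluoride buffer.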